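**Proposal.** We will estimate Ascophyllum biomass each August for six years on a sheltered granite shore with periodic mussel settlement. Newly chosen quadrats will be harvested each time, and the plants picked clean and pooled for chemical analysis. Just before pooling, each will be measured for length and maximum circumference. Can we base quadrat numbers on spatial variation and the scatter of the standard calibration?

**Review.** Girth on a mussel shore made me pause, since an outside dimension credits the plant with whatever is lodged inside. In permanent plots, mussels thicken the bundle, and freeing shoots from their threads breaks plants needed next year. There I would ask for length and circumference 2–3 cm above the holdfast, and budget for a looser fit.

However, those problems require animals under the tape or plants that must be revisited. Yours are harvested and cleaned before anyone measures them. Keep length times maximum circumference squared, which is the more precise predictor, and calculate the number of quadrats as you propose.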